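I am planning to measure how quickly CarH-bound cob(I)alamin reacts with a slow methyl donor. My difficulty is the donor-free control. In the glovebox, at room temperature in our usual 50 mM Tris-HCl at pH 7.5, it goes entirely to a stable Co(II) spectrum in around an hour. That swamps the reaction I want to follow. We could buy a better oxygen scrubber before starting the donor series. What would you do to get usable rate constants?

Hold off on the scrubber and switch to phosphate. Tris hastens CarH's anaerobic Co(I) decay relative to phosphate, and your lasting Co(II) argues against substantial leakage, though not against trace oxygen.

Exchange completely into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Compare donor-free decays at 388 nm in both buffers, matching pH, ionic strength, temperature, degassing and illumination. The improvement has no established size, so measure it. If the background slows enough, run the whole donor series in phosphate and subtract the phosphate control's rate constant from each observed one.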